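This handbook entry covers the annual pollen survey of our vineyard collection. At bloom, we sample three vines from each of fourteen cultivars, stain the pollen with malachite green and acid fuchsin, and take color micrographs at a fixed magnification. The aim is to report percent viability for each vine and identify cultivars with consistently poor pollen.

A quick count using one size cutoff can overrate cultivars whose viable grains carry small stained blobs, because these register in green only.

1. Examine each cultivar's originals for blobs, since their frequency depends on genotype.
2. Threshold red (all grains) and green (cytoplasm) independently. Dilate, fill holes, erode and watershed to obtain solid, separate objects.
3. Measure aborted grains, viable grains and blobs, because pixel areas depend on the optics.
4. **Give each channel its own minimum.** Set red below the smallest aborted grains to preserve the total. Set green just below the collection's smallest viable grains to exclude blobs. Starting ranges to adjust are 60–800 pixels² in red and 100–800 pixels² in green, with circularity of 0.40–1.00.
5. Count about 1,000 grains per vine, at 30–280 per image, to limit sampling noise and crowding. Report 100 × summed green / summed red.
6. Verify overlays and manual percentages for every cultivar, because replication cannot expose this bias. Score by eye if blobs reach grain size.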